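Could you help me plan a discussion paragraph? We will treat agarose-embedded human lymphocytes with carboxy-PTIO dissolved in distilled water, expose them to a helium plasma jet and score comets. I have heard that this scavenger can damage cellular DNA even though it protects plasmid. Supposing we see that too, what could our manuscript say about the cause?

Say that applying the preparation causes damage, provided unexposed, scavenger-only cells score above matched buffer controls. Check this yourself, since labs differ, and some systems show no harm or even protection. Offer two possible explanations: the damage may need cellular processes that plasmid lacks, or carboxy-PTIO may harm only cells stressed by distilled water. Include a water-only control, and test plasmid and cells under matched conditions before claiming that the cells make the difference. If the scavenger-only control is clean, interpret protection normally. If it is high or missing, write that nitric oxide's role in cells is undetermined.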